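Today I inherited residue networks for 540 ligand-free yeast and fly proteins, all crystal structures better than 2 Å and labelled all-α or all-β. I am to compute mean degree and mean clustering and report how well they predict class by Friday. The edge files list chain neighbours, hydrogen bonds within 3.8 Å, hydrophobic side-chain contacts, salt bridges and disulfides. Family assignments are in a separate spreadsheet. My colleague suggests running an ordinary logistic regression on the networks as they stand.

Do I need to rebuild anything? These averages blur the classes when edges come from a generous Cα radius, around 7–8.5 Å, which puts triangles in sheets as well as helices. With such files I would scan for the narrow window near 5.5 Å.

My edges, however, already represent specific chemical interactions, and 3.8 Å sits comfortably within the workable hydrogen-bond range. That concern does not apply, so I will use the files unchanged. I will compute both averages, fit the regression as suggested, and report each class's accuracy on families excluded from fitting.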